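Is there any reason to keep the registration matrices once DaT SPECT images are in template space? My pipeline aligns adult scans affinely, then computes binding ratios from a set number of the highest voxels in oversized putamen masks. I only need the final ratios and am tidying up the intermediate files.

Keep them, because they tell you how many voxels to average. Each matrix's absolute determinant, DET, measured from native to template millimeters, is larger for smaller heads. Since the striatum scales as approximately intracranial volume^0.4, its size after alignment still varies as DET^0.6. An unchanging count therefore skims the highest values from small-headed people's enlarged striata and overstates their binding, which can conceal a deficit. Multiply your 10 mL voxel count by DET^0.6 for every scan, round it, and regenerate both the ratios and your normal range. Much of that bias should go.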